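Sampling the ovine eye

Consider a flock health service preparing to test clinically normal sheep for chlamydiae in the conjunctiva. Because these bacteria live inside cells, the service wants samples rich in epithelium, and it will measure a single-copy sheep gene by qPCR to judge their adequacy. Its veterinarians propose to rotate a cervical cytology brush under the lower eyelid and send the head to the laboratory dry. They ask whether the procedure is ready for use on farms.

The proposed brush was designed for the human cervix, yet here it must work in a narrow pocket that offers little material. Its stiffness helps dislodge cells, but those cells count only if the head reaches them, carries them away and surrenders them to the extraction buffer. A small flocked swab probably does these other jobs better. In the healthy cat eye, its advantage in host DNA is of the order of fivefold. That makes it a sensible first candidate for sheep, although the margin cannot be assumed across species.

To check, allocate the swab randomly to one eye of each sheep and the brush to the other. Leave out infected animals and any with inflamed eyes, since inflammatory cells contribute host DNA. Use the intended transport and extraction procedures, then run duplicate qPCR alongside a standard curve.

Subtract each animal's mean swab Ct from its mean brush Ct, and use a paired t-test if the differences are approximately normal. Relative swab yield equals (1 + E) raised to the mean difference, with E equal to 1 for perfect doubling. This measures DNA recovery. Diagnostic sensitivity must be assessed separately in infected sheep.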